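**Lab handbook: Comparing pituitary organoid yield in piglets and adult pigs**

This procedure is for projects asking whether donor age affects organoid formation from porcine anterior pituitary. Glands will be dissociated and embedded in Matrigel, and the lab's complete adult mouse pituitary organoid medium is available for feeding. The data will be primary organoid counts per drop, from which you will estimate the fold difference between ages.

The customary approach is to feed everything complete medium, but this can penalize one age and distort the ratio. Day-seven C57BL/6 mouse pituitary cells form fewer organoids in it than in reduced medium, whereas adult yield is not detectably affected. The effect is not established in pigs, so check for it as follows.

1. **Prepare reduced medium alongside complete.** Add 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin to supplemented serum-free base. Removing any one from complete medium largely abolishes neonatal mouse organoid formation.
2. **Withhold the other factors from it.** These are FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Leaving them out raises yield from mouse pups, for reasons that remain unsettled.
3. **Grow both ages in both media.** This step matters most, because one medium cannot reveal an unequal penalty. Split at least three independent preparations per age so that you can judge scatter.
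4. **Seed uniformly.** Differences in setup would confound the comparison. One workable option is 10,000 cells per 30 µl drop of 70% Matrigel, with 10 µM Y-27632 at seeding.
5. **Measure each starting suspension's SOX2-positive fraction.** One age may simply contain more stem cells.
6. **Count on the same day, before passaging.** A fixed cutoff, such as 100 µm across, keeps counts comparable. Report both media per cell and per SOX2-positive cell seeded.
7. **Choose the main medium from changes that exceed the scatter.** If either age does worse in reduced medium, it may need something you removed, so omit factors individually from complete medium and retest before trusting the ratio. If neither clearly changes, present both, since noise or offsetting effects could conceal inhibition. If at least one improves and neither declines, adopt reduced medium for the main comparison.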